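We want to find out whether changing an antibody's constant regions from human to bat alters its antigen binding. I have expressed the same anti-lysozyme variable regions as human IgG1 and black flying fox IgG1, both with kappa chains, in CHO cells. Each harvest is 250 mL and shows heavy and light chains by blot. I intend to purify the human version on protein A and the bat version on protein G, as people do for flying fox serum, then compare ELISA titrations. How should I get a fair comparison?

Purify both on protein A. The preference of flying fox serum for G does not dictate the resin for your construct, because recombinant black flying fox IgG1 purifies on either. Using different resins would confound species with processing. G typically requires pH 2.7 elution and may give slightly poorer ELISA performance, though the evidence is thin and the cause unknown.

1. Confirm from the sequence that the bat construct is IgG1. If it is another subclass, align its Fc with human IgG1 and check the protein A and G contact residues at the CH2–CH3 junction before choosing.
2. Clarify both harvests, reserve samples, and load separate protein A columns below capacity. Keep the flow-through.
3. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise both promptly and exchange into PBS.
4. Compare heavy chain across load, flow-through and eluate, disregarding surplus free light chain. If substantial intact bat antibody is unbound, change to G and process the human antibody that way too.
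5. Look for reduced bands around 50 and 25 kDa. The bat heavy chain may run a little higher and its light chain a little lower. Their size-exclusion peaks should roughly coincide, as expected for intact IgG of about 145 kDa.
6. Measure each concentration, since recoveries may differ, and test your anti-bat secondary directly against the purified construct.
7. Titrate equal molar concentrations on lysozyme, fit plateaus and half-maximal concentrations, and repeat with independent preparations.

The bat curve may plateau roughly a third lower and show about twofold weaker apparent affinity. Different secondaries could account for that, so it would demonstrate neither acid damage nor a constant-region effect. Confirm any difference without species-specific detection, for example by surface plasmon resonance, before attributing it to the bat constant regions.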